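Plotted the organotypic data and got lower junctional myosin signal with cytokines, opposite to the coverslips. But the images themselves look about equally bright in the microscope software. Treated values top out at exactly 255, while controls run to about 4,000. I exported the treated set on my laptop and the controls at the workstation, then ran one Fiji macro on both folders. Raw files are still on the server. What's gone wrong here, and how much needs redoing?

Your treated images were almost certainly exported as 8-bit, which stops at 255, while the controls kept their 12-bit range, which stops at 4,095. The macro therefore compared numbers on scales about 16-fold apart. They look equally bright because the software scales each image for display. You should only need to redo the export and analysis.

To confirm, open one exported file from each folder in Fiji and look under Image > Type. Expect 8-bit or RGB for treated and 16-bit for controls, since 12-bit data are stored in 16-bit files. Then open the matching raw files through Bio-Formats. If both run into the thousands, the export is the culprit.

The cleanest fix is to have the macro read the raw files directly through Bio-Formats, for both groups in one run. Alternatively, re-export everything on one machine as 16-bit TIFFs with no scaling. Don't multiply the treated values by 16, because the export may have stretched or clipped each image differently. Regenerate any threshold-based masks too, and check that the macro doesn't convert measurement images to 8-bit. Hand-drawn regions can be reused if the image dimensions match.

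While you're there, compare bit depth, laser power, gain and exposure in the raw metadata. If the treated raw files also stop at 255, they were acquired at 8-bit, and I'd reimage both groups together, as I would for mismatched settings. Check the controls for a pileup at 4,095 as well, since saturated junctions would also need reimaging at lower exposure.

Discard the current plot, as it says nothing yet about the direction of the effect. Similar brightness on an autoscaled display doesn't either, so view both groups with the same fixed range. Having the macro log each image's bit depth and maximum will catch this next time. If a drop survives reanalysis, repeat it in an independent batch, as it may be real: psoriasis-like cytokines can lower phospho-myosin in stratified epidermis while raising it on coverslips.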